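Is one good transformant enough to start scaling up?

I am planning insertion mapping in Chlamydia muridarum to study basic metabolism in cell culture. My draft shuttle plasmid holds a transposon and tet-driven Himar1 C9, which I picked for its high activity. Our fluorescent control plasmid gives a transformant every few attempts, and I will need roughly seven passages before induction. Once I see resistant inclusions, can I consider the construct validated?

Calling it validated at that point would mistake initial recovery for stability. In C. trachomatis, tet-driven C9 can prevent recovery altogether, and lines rescued with a riboswitch can still die out after around four to six passages, sooner than you plan to induce. Background transposition probably damages the donor or chromosome, although that explanation is an inference. I would assume the same risk in your species and test it as follows.

1. Change the enzyme, which matters most. Revert position 131 to glutamine and retain E137K. You give up a little over half the activity, judging by E. coli, but a line that survives lets you induce more cells. The weaker Q131R-only and wild-type enzymes are your backups.

2. Put a theophylline riboswitch between the tet promoter and the coding region. Prefer a quiet uninduced state to strong peak expression.

3. Maintain transformants under selection for seven passages or more, next to an empty-vector line. Include plasmids with only the transposon and only the transposase. If those flourish while the full construct dwindles, lower activity or translation again.

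4. Compare no inducer, tet inducer alone, theophylline alone and both. Theophylline may not raise enzyme levels, as the riboswitch may just be damping translation.

5. Grow up the stable line, set aside an uninduced portion, induce the rest and sequence both. Tally different junctions with the chromosome. Retained plasmid can account for 99% or more of transposon reads without enrichment, so plan depth accordingly. When one site turns up repeatedly, use independent transformants to help distinguish a hotspot from a pre-existing clone.

6. Merge separate inductions until additional ones contribute almost no new sites despite sufficient sequencing. Finding a few dozen sites shows that the enzyme works, but says little about whether you can cover the genome.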